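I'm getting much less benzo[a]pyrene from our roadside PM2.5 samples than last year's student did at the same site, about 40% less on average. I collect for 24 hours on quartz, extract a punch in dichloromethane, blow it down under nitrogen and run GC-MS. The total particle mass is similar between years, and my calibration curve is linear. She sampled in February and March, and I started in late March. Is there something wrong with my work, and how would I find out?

Probably not, as season could easily explain 40%. Benzo[a]pyrene falls in spring with less heating, better mixing and faster degradation, even when particle mass holds steady. Compare your overlapping late March dates, then run these checks.

- Extract her archived filters, if kept frozen, alongside yours and a reference dust such as NIST SRM 1649b. Matching her results and the reference value largely clears your analysis.
- If recovery is low, spike before extraction and before blowdown to locate the loss. Add deuterated benzo[a]pyrene at the start, use amber glass and never evaporate to dryness.
- If recovery is good but her filters read low, check an independent standard and your punch area calculation, since linearity won't reveal either error.

A falling ratio to the more stable benzo[e]pyrene suggests degradation, so freeze filters promptly.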